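A chemist hunting for a drug's RNA targets would naturally assume that a capture tag merely helps retrieve them. Yet when the tag is built into a probe that bonds to RNA under light, unrelated RNAs can swamp the real target, probably because the tag or its linker binds them weakly.

More generally, poor selectivity can belong to an assembly and be blamed on one part. Now consider phage display.

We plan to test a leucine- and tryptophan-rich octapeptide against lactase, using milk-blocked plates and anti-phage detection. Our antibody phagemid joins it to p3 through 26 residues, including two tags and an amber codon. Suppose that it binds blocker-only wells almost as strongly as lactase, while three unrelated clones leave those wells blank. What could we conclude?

Our peptide is the drug, and those 26 residues are its handle. We could conclude only that the assembly sticks. The unrelated clones show that the vector isn't sticky alone, but a hydrophobic peptide and a long linker can produce background jointly. The evidence is limited and the mechanism unknown, but rejection now could waste a selective binder.

So keep the peptide and change the linker. Use inverse PCR to leave just three alanines before p3. Compare both versions at matched virion dilutions on lactase and milk alone, with each empty vector. If only the background falls, keep the peptide on the short spacer. If background persists, investigate binding to plastic or milk.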